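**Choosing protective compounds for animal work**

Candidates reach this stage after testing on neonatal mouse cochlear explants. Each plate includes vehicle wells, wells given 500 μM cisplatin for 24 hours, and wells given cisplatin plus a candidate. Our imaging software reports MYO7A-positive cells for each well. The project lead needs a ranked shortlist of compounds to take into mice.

A ranking taken straight from the software may reward compounds that merely keep MYO7A bright. This exposure leaves most hair cells standing but nearly erases the marker, probably by blocking translation.

1. Co-stain with phalloidin, a nuclear dye and anti-cleaved caspase-3, because survival must be judged independently of MYO7A.
2. Accept every bundle or cuticular plate above an intact nucleus, even without visible MYO7A. This step prevents the largest error. Log gaps as missing, and fragmented or caspase-positive cells as dying.
3. Inspect stacks from the side, since supporting cells die underneath preserved hair cells.
4. Add wells near 100 μM cisplatin, with and without candidates, because 500 μM leaves little hair cell loss to prevent.
5. Repeat the comparison after a 24-hour washout. MYO7A largely recovers unaided, so an apparent benefit can disappear.
6. Rank candidates by intact cells per 100 μm gained over cisplatin alone after washout, matching cochlear regions so that position does not bias the order.
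7. Mark the shortlist as provisional, because brief neonatal cultures cannot establish protection of adult hearing.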